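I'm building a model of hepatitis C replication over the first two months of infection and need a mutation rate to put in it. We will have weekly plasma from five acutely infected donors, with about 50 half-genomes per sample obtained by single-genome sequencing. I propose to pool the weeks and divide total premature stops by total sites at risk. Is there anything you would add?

I would change the numerator. Your calculation assumes that each stop arose afresh, yet an acutely infected donor can carry an identical stop in several genomes and at different weeks. At ordinary error rates, fifty genomes should almost never match by accident, so one mutation is the likely source.

Begin by recording donor, week, position and sequence context. Pull out editing-type sites, such as tryptophan codons with G-to-A changes, and estimate their rate separately. Editing can hit one site repeatedly, so those copies need evidence of descent before merging.

Compare each remaining repeat with genomes sequenced multiplied by the substitution's typical rate. If it is far more common and unique to one donor, enter it once for the whole series. Otherwise, analyse that site apart, with the same requirement for merging. Remove separated sites from your denominator.

The result is not necessarily more accurate, and without editing hotspots it is likely still high, partly from reverse transcription errors. Use it as your working parameter and report a second model run with the unmerged rate.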